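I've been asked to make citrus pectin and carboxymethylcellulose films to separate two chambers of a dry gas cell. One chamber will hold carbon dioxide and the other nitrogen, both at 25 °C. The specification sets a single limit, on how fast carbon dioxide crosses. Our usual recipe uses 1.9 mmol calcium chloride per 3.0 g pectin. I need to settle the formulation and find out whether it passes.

Before weighing anything, I should consider whether the choice of calcium salt matters. It does when the aim is to keep oxygen out of something dry. There, pectin made with propionate or acetate is tighter than pectin made with equal calcium from chloride. Labs don't all agree on that gain, so for an oxygen job I would switch and verify it beside a chloride control.

But this cell holds carbon dioxide and nitrogen, and I am judged on carbon dioxide alone. Changing salts offers no clear benefit for that gas. I would get a more viscous mix and a second set of films to test, with nothing to expect in return.

So the usual recipe stands. I'll dissolve 211 mg anhydrous calcium chloride in 25 mL water, stir it into the blend at 75 °C for 30 minutes, and cool it before casting and drying as normal. I'll check replicate films for flaws, record their thickness, and compare their dry carbon dioxide transmission with the limit. I'm going ahead with chloride.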